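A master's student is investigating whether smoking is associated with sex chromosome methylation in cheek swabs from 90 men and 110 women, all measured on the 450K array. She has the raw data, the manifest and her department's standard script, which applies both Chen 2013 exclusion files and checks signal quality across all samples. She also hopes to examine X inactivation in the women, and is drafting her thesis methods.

**1. Can she estimate X removals for polymorphisms from the percentage removed overall?**

No, because these lists cover chromosomes unevenly. Proportional scaling would suggest upwards of a thousand removals, whereas Chen's polymorphic file lists nothing on X or Y. Genetic differences could then be read as smoking effects.

She should cross-reference every candidate file with the manifest and count distinct probes chromosome by chromosome. An empty X row signals absent coverage, although zero to nine on Y is common and may be accurate. She then needs a recent list shown to include X, ideally covering each probe's extension site and final five bases. Variants with minor allele frequency over 1% should cost her roughly 150–180 X probes. Definitions vary, so this does not establish how many are really affected. For participants from underrepresented populations, she should also look for genetic artifacts in the fluorescence intensities.

**2. What else needs attention before she tests X and Y?**

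The cross-reactive file needs its own count, since files from one paper can differ. Chen's covers both chromosomes, and about 800–1,300 X and 115–175 Y flags are reasonable.

Y detection p-values and variability must be judged only in Y carriers. Everyone else contributes background, which could make most Y probes fail. X detection and bead counts need no such split, and autosomal filtering is unaltered.

For inactivation, she should consider removing repeats, along with cancer-testis promoters, which tend to be methylated on active and inactive copies alike. Hits in remaining repeats or the X-transposed region need checking for unique alignment.

**3. What belongs in her thesis methods?**

She should show what every step removed from each chromosome, having investigated any unexpected zero or almost total loss. Each list needs its reference version and frequency threshold. If her polymorphism list lacked X entries, she must say that X remains unfiltered for variants. Any follow-up using EPIC or a newer annotation requires new counts.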